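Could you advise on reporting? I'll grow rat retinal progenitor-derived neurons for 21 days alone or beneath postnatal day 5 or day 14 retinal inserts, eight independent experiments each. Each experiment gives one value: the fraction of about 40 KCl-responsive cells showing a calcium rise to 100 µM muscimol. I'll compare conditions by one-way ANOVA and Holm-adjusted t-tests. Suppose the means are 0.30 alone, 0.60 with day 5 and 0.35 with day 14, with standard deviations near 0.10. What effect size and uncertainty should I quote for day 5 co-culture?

A calcium rise here indicates that GABA-A activation depolarises a cell enough to admit calcium. Requiring a KCl response largely excludes dead or poorly loaded cells. A higher fraction could reflect higher intracellular chloride, more receptors or a different mix of neurons. Those alternatives affect the explanation, but leave the measured difference intact. The increase should not be described as faster chloride maturation, which would reduce the responding fraction.

Counting only 40 cells adds binomial noise of roughly 0.07 to 0.08 per experiment, but this is already included in the observed standard deviation of 0.10. The standard error of a difference is therefore 0.10 × √(2/8), or 0.05. With no effect, differences would usually lie within about 0.10 of zero. Highlighting the better of two co-cultures could exaggerate a marginal result, but is negligible for one six standard errors from zero.

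Quote an increase of 30 percentage points in muscimol-responsive cells with day 5 co-culture, from 30% to 60%, with a 95% confidence interval of about 20 to 40 points (eight experiments per group, pooled t = 6.0 on 21 degrees of freedom, Holm-adjusted p < 0.001). Label that interval as unadjusted; a Bonferroni interval covering all three comparisons is about 17 to 43 points.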